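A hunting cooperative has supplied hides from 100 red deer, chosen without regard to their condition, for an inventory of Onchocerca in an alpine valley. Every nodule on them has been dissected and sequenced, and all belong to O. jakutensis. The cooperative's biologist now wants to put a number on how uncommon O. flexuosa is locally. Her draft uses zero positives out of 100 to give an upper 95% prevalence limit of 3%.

Skinning removes O. jakutensis nodules with the hide but usually leaves O. flexuosa in the carcass's back fascia. With prevalence p and detection probability s, n deer all test negative with probability (1 − ps)^n, approximately exp(−nps). Setting this to 0.05 gives an upper limit near 3/(n × s).

Her 3% assumes s = 1. On hides, s is unknown and possibly near zero, so no limit follows, and O. flexuosa could be common. She should report it as inadequately sampled, then search matched hides and untrimmed carcasses, identifying worms from both.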